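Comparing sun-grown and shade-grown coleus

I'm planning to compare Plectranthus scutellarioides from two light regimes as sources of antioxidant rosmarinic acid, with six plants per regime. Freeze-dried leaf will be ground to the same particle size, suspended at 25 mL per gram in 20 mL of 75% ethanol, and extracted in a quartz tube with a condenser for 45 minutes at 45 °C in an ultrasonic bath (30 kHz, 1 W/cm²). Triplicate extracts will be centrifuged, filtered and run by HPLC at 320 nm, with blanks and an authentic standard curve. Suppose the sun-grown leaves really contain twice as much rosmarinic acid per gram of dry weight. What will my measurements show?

Your detector responds to anything absorbing at 320 nm that elutes with rosmarinic acid. Coleus also contains other caffeic acid derivatives, flavones and acylated anthocyanins, some of which increase in sunlight. A reasonable reversed-phase gradient separates most of them, and rosmarinic acid is normally the dominant phenolic in these leaves. To fake a doubling, a hidden compound would have to contribute as much signal as the entire shade-leaf peak, which is unlikely. If rosmarinic acid were absent, you would expect only small peaks near the standard's retention time, and if the regimes did not differ, you would see similar areas.

Sonication could also hide some signal, because cavitation generates radicals that can oxidise catechol groups. However, radical production is modest at 30 kHz, ethanol is an abundant scavenger, and 45 minutes at 45 °C is mild. Freeze-drying and 75% ethanol also restrain the leaf's polyphenol oxidase. At a rough leaf content of 10 to 20 mg/g, your extracts would hold 400 to 800 µg/mL, a large pool relative to the likely radical supply. Any equal fractional loss would cancel in the ratio, and erasing the difference would require losing an extra half of the compound from the sun extracts alone. The material in the peak is also intact rosmarinic acid, with its usual antioxidant chemistry.

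Finally, a single extraction leaves some compound behind, but matched particle size and solvent ratio should give similar recoveries, and these concentrations are well below saturation.

You should see about twice the rosmarinic acid peak area in the sun-grown extracts, and about twice the calculated mg per gram of dry leaf, provided both fall within your standard curve. Absolute values may be somewhat below the true contents, but the twofold comparison should hold.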